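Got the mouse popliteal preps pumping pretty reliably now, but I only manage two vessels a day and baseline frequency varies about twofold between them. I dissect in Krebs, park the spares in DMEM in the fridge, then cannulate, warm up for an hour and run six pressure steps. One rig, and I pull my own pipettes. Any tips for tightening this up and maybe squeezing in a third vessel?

A twofold spread is common in popliteals, and two good vessels a day is respectable. I'd change the storage first, because bicarbonate DMEM turns alkaline in air, even in the fridge. Keep spares in Krebs with 0.5% BSA, including HEPES to hold the pH, and check whether frequency tracks running order. Use about 5 mM glucose for both storage and recording. The 25 mM in high-glucose DMEM is enough to slow popliteals, especially at low pressure, though the effect may not outlast your warm-up.

For consistency, I'd standardise these:

- Take the same segment with the same number of valves, from mice matched for age and sex.
- Hold the chamber at 37 °C within half a degree, and superfuse at about 0.5 mL/min to offset evaporation.
- Remove axial slack at your highest pressure, then equilibrate at 3 cmH2O with equal inflow and outflow pressures.
- Reuse a matched pipette pair, rinsed promptly, and recheck pressure zero and leaks each time.

The third vessel will probably come from shortening the warm-up. Start once frequency and amplitude have stayed within about 10% for ten minutes, often 30 to 45 minutes in. Two or three minutes per pressure step usually suffices, with longer where contractions are sparse. Clean all the vessels in one sitting and, if you can get a second chamber, cannulate the next during the current vessel's calcium-free wash.

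If the spread persists, use each vessel as its own control where possible. For group comparisons, take the third from another mouse, since vessels from one animal aren't independent replicates.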